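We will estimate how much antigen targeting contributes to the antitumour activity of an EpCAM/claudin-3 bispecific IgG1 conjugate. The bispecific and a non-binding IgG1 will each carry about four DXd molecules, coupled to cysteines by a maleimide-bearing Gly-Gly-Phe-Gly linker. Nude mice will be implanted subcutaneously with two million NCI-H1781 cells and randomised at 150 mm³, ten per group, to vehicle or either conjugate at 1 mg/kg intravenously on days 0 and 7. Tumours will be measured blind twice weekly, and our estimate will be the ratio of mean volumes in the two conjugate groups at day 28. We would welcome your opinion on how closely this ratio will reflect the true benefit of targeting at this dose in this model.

The ratio is informative only if the conjugates keep their drug long enough for targeting to act. Gly-Gly-Phe-Gly is fairly stable in mouse plasma, with cleavage of roughly a few percent over one to three weeks. Maleimide exchange onto albumin is faster and might remove roughly a quarter to a half of the payload in a week. Tumour uptake, however, occurs mostly within one to three days, and fresh conjugate arrives on day 7. Loss would need a half-life of about a day or less to leave mainly bare antibody during delivery. Both conjugates also share the same chemistry.

Untargeted activity could compress the ratio if it already suppressed most growth. A 1 mg/kg dose in a 25 g mouse is 25 µg, or about 170 pmol of antibody carrying 0.3 µg of DXd. Slow release of part of that small amount, followed by rapid clearance, gives negligible free drug exposure. Nonspecific uptake of intact conjugate may slow growth slightly, but that is exactly the background the control should measure.

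Saturation could also limit the advantage of binding. Roughly 50 million tumour cells with 100,000 to a million sites each offer 8–80 pmol of antigen, which is continually replenished. Uptake of a few percent of the dose delivers about 3–8 pmol. The tumour should therefore keep capturing the bispecific, while the non-binding antibody mostly drains away.

The day 28 ratio should thus reflect the benefit of targeting reasonably closely at this dose in this model, with the bispecific group likely smaller and the non-binding group near vehicle. It measures the total benefit of binding, including any direct antibody effect, in terms of tumour volume, and should not be read as a fold increase in drug delivery.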